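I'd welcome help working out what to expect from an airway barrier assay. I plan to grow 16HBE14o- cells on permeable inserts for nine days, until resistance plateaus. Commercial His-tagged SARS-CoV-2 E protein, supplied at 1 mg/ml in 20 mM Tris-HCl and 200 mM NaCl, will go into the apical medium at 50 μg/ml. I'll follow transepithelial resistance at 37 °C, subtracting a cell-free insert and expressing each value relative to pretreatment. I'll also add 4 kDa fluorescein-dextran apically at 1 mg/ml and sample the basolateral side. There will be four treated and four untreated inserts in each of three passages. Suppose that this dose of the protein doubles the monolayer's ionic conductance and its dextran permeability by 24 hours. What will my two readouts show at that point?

My first thought is that the untreated inserts lack the protein's buffer, so could the buffer loosen the junctions? Reaching 50 μg/ml is a twentyfold dilution, which contributes 1 mM Tris and 10 mM NaCl while displacing 5% of the medium. I estimate a rise of roughly 5 mOsm/kg, with calcium falling by only 5%. Opening junctions takes far greater hypertonicity or calcium depletion, so this should be negligible beside a twofold effect.

I also need to consider timing, because basolateral dextran accumulates. If it is present from the start while the leak develops gradually, the total averages over the earlier, tighter hours and will rise less than twofold. A short flux measurement around 24 hours avoids that.

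Resistance is the reciprocal of conductance, and I am subtracting the blank insert, so I expect treated monolayers to read about 50% of their pretreatment resistance, with untreated ones near 100%. Dextran should cross at about twice the control rate, giving roughly twice the background-corrected basolateral fluorescence gain over an interval of an hour or two at that point.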